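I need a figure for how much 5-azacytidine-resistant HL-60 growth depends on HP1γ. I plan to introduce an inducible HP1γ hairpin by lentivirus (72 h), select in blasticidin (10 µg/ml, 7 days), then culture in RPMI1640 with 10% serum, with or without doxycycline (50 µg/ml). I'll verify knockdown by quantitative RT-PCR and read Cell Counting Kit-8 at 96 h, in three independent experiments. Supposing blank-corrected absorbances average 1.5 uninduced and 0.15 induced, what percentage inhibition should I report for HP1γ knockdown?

The arithmetic gives (1.5 − 0.15)/1.5, or 90%, but assigning that to HP1γ requires doxycycline to do little besides induce the hairpin.

Your 50 µg/ml is roughly 100 µM. Tet-inducible systems usually saturate at about 0.1–2 µg/ml, so you would be adding at least 25 times what induction needs. Doxycycline also inhibits mitochondrial translation, beginning in the low µg/ml range, and tens of µg/ml suppress proliferation and can kill leukaemia cells such as HL-60. Serum binding and drug decay are unlikely to close that gap, and azacytidine resistance gives no reason to expect protection.

That effect could be as large as your whole result. With a doubling time of roughly 24–36 hours, uninduced cells would expand about six- to sixteenfold in 96 hours, so early arrest alone could produce something near a tenfold difference. Slower growth combined with some death could do the same. CCK-8 also measures cellular reducing activity, so metabolic impairment may lower the signal per surviving cell. Your RT-PCR would not separate these explanations, because the transcript will fall whether or not its loss is what stops growth.

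I wouldn't report any percentage for HP1γ knockdown from this design. The readings would show a 90% reduction in CCK-8 signal from high-dose doxycycline plus hairpin induction, with much, possibly nearly all, due to doxycycline itself. Titrate from about 0.05 to 2 µg/ml and choose the lowest dose that depletes HP1γ protein while sparing the same resistant line carrying an inducible non-targeting hairpin. Then run both lines with and without that dose, confirming with viable cell counts. Calculate the induced-to-uninduced ratio for each line, and report inhibition as 100 × (1 − HP1γ hairpin ratio/control hairpin ratio).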